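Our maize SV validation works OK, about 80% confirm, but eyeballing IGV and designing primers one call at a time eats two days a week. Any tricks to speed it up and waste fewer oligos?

Batch both jobs, and stop validating every call. At 80% confirmation, I'd test only the calls you will build on, plus a random 20 to 30 per SV class to estimate accuracy.

1. Use your past results to set filters on read support, mapping quality and caller agreement. For deletions, duphold's DHFFC below 0.7 is a good start.
2. Replace live IGV with Samplot images showing a carrier and two noncarriers. Most take seconds to score.
3. Script Primer3 on the reconstructed variant allele, aiming for a Tm of 60 °C and products of 200 to 600 bp. Stay 50 bp outside the breakpoint uncertainty, and mask repeats and your lines' SNPs.
4. Screen pairs by in silico PCR against B73 and the closest NAM assembly, since repetitive or divergent flanks waste many maize oligos.
5. Use three primers for simple insertions and deletions, sharing one between alleles, with products at least 100 bp apart.
6. Order one set per call in plates, desalted and at the smallest scale. Run one touchdown program with carrier, noncarrier and water controls.

Before redesigning a failed assay, BLAST the clipped reads, since sequence missing from B73 can align to a repeat elsewhere and mimic a breakpoint.

Try the pipeline on 20 solved calls before ordering. If your lines have assemblies, check there first, as many calls will need no PCR. For hundreds of calls in a few lines, 10 to 15x long reads may cost less than your time.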